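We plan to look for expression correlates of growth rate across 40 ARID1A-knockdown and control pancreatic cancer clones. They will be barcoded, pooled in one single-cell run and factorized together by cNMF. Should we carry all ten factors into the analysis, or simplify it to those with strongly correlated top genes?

Batch effects would worry most people, but your pooled run avoids differences between runs. My concern is eliminating candidates on a single score, since real cases that score low by nature disappear together. The pocket-finding program FTMap does this when its soluble-protein cutoff rejects true receptor pockets, probably because other sites draw its probes away.

Your coherence score could remove the factor that records heterogeneity, so you would never see whether that relates to growth.

Carry all ten. An incoherent, unenriched factor can be a variability axis, whose high-usage cells differ among themselves, probably by derepressing different genes. Before interpreting one, compare it with factors from 30 gene-wise shuffles, looking for lower cell-cell similarity and a stronger positive correlation with clone dispersion. Repeat at matched depth, and seek support from ATAC peak entropy. Its genes may change in another line, so validate it there by these same tests.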